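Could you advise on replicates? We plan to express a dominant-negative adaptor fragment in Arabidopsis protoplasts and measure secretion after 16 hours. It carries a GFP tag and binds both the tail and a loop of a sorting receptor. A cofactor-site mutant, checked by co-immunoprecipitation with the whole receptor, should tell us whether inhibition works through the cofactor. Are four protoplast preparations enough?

Before counting preparations, notice that your binding check can be passed through either of two attachments. When one can do the work of both, breaking the other leaves little trace, however often you repeat the measurement. Nuclear lamins show this: a lipid anchor can hold a mutant at the nuclear rim even though it assembles poorly.

Your tail contact could likewise cover for the loop contact, or the reverse. You would then blame the cofactor for an effect of weakened receptor binding. That is only a suspicion for your adaptor, but the Alix mutant Bro1-V I212D does pull down full-length Gag despite losing its nucleocapsid contact.

A whole-partner pull-down cannot certify both sites, so spend your first preparation on them separately. Test the exact wild-type and mutant fragments against whole, tailless and loop-deleted receptor. If both contacts survive, use the variation in a secretion pilot to set your replicates. If one fails, seek a cleaner mutant, or report that either lost interaction could explain the result.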